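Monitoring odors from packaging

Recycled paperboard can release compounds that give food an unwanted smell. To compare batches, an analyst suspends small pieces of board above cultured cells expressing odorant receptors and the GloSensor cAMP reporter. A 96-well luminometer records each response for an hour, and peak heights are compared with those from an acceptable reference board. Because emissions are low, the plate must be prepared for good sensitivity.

Cover the cells with 50 µL of medium, and use exactly that amount for every batch and control. Transport theory favors less liquid, but it ignores the condition of the living detector. In practice, a 20 µL layer can yield a peak roughly one third as high, possibly through drying or reduced substrate supply. An underfilled well can thus make odorous board seem acceptable. Since this behavior has not been widely verified, each new apparatus needs a series in 10 µL increments, with unexposed wells subtracted at each volume.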